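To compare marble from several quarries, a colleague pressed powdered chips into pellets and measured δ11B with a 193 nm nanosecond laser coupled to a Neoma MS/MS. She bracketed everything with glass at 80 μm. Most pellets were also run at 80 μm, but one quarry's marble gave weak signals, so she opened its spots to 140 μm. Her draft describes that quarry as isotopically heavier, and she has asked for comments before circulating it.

The quarry difference cannot be accepted yet, because it coincides with a change in beam size. With this equipment, carbonate reads high when its beam is wider than the standard's. Experience with older spectrometers and plasma-loading theory would suggest a low reading, making her contrast seem conservative. In fact, the wider spots could have created it.

She should choose a diameter that suits the weakest marble, aiming for about 40 mV of 11B on 10^11 Ω amplifiers, and rerun all pellets and the glass within 10 μm of one another. Fluence, repetition rate and ablation mode must also agree. She should not narrow the pellet beam to compensate for faster ablation, since equal diameter matters more here than equal mass removed. Secondary standards of similar texture and B/Ca should return their accepted values within combined uncertainty, particularly if she goes above 80 μm.

Evidence for this effect is narrow. She can gauge it locally by measuring one homogeneous pellet in triplicate at 50, 80 and 140 μm against glass at 80 μm.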